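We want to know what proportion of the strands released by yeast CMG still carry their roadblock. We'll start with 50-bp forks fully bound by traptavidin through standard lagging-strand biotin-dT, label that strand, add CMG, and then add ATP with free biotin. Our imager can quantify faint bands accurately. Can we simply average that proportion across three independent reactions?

Product appears only if the helicase loads as well as moves, and an added requirement like that makes activity look scarcer than it is. Vaccine virus is undercounted in the same way when infected cells must also show visible damage. On your fork, pre-binding can halve unwinding, probably through poorer loading, so anyone measuring bypass yield should load CMG first.

But you are asking only about strands that were released. Every fork starts with a roadblock, and those that never acquire a helicase enter neither your numerator nor your denominator. Fewer loading events give fainter bands without changing their ratio.

Go ahead with your order, and keep traptavidin, since streptavidin is lost more readily from this duplex attachment. For each reaction, divide protein-bound single strand by total released strand, then report the mean and spread.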